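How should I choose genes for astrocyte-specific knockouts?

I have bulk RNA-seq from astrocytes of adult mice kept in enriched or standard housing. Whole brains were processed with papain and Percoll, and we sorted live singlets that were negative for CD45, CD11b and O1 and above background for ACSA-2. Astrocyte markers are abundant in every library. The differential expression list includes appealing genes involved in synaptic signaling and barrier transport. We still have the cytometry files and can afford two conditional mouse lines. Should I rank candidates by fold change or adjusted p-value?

Before using either ranking, establish that the changes belong to astrocytes. Collecting everything above background includes ACSA-2-intermediate events, which supply neuronal and endothelial RNA. If their share differs between housing groups, synaptic and barrier genes can appear regulated with no change in astrocytes at all.

Abundant astrocyte markers do not exclude this. Neither does the fragility of adult neurons, since their fragments can pass a live singlet gate and your exclusion antibodies do not target them.

1. In each cytometry file, keep the original upstream gates and divide the collected region into ACSA-2-high and ACSA-2-intermediate events. Display both on forward versus side scatter, where their differing profiles help you set the division.
2. For each sample, calculate intermediate fraction = intermediate events / all events in the collection gate.
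3. Tabulate log2 transcripts per million for neuronal markers (Snap25, Syt1, Tubb3, Dcx and Reln) and endothelial markers (Pecam1 and Tie1), alongside Aldh1l1, Slc1a2 and Aqp4. Screen Mog, Pdgfra and Pdgfrb too.
4. Plot the fraction against housing group, the contaminant markers and each candidate. Treat candidates that follow it as possible effects of sort composition. A lack of correlation does not prove astrocytic origin, because every sample may be similarly contaminated.
5. With fresh tissue, compare high-only, high-plus-intermediate and unsorted material by qPCR. Narrow the high gate until neuronal and endothelial markers are very low.
6. Retest your shortlist in high-only sorts from both housing groups, gated alike. Rank the genes whose changes hold up by effect size and consistency.

The last step should decide where your money goes. The evidence for this bias is limited and gives its direction without a percentage you could subtract from existing data. Strict sorting can also remove dim astrocytes, so if a favorite candidate disappears, check its location by in situ hybridization with an astrocyte marker before ordering or abandoning the line.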